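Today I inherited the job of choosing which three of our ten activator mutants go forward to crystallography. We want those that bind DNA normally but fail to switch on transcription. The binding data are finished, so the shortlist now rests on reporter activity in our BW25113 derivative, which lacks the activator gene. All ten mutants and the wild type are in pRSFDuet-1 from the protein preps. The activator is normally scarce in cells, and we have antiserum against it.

I need activities at equal abundance, or I could shortlist a mutant that is merely poorly expressed. Making eleven new clones is premature, because high-copy T7lac plasmids can give IPTG-tunable, above-native expression without T7 polymerase. I will transform ours directly, try 0, 3, 5, 10, 15, 100 and 1000 µM IPTG, and immunoblot equal total protein at OD600 0.6. Then I will rank mutants at doses giving matched bands, each against empty vector. The precedent is narrow, so absent or unresponsive bands across the set would send me back to subcloning.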